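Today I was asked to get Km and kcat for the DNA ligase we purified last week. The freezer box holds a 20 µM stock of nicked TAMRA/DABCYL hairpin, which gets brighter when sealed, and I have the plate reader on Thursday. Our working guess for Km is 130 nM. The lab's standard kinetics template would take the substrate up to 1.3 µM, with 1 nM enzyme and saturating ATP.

My reporter may give out before my enzyme saturates. Beyond roughly 300 nM, a beacon can light up late, making rates appear to fall. I will therefore cluster triplicates across 11–225 nM and tolerate a less precise Vmax. Because that limit is only a tentative guide, I will also scout 300, 600 and 1,200 nM for lags, and fit safely below any I find. Should rates drop, I will run short ligations of end-labelled, quencher-free DNA on a urea gel. Only falling product amounts there would make me consider substrate inhibition.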